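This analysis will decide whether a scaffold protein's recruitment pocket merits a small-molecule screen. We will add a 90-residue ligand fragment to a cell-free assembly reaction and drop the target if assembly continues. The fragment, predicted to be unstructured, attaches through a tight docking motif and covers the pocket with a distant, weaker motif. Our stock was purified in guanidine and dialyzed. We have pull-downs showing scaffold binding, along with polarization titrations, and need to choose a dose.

Continued assembly counts against the target only if the pocket was actually blocked. Guanidine may disrupt local structure that lets both motifs engage, and dialysis may not restore it. The docking motif would still give convincing pull-downs, so we could discard a good target.

1. We will first remake the fragment natively, lysing cold with lysozyme and excluding denaturants and heat through storage. Nickel buffers will contain 50 mM phosphate at pH 8 and 300 mM NaCl, with 10, 20 and 250 mM imidazole for lysis, washing and elution.

2. A weak-motif deletion and an inactive docking mutant will be prepared identically.

3. Overall affinities will be measured in solution, since washing exaggerates differences in dissociation rate.

4. Pocket occupancy will be measured by competition polarization with a pocket-specific probe, whose Kd we will determine for each scaffold batch. If it is near 10 µM, we will use 1 µM probe and 4 µM scaffold.

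5. Fragment titrations will yield the competition constant, Kc. Given total scaffold P, probe L, fragment C and bound probe B, free scaffold is R = Kd × B/(L − B), bound fragment is X = P − B − R, and Kc = R × (C − X)/X.

6. We will accept material whose Kc approaches its overall dissociation constant and which clearly outbinds the deletion. Disproportionately weak competition suggests lost cooperation, whereas uniform weakening suggests less active protein.

7. The old stock will be used only if its intact mass is correct and it competes like native material. This direct check matters because the evidence for lasting damage is narrow.

We will then dose from Kc, aiming for free fragment at least nine times Kc for roughly 90% occupancy, and more if a natural ligand competes. Only then will the assembly result inform the screening decision.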